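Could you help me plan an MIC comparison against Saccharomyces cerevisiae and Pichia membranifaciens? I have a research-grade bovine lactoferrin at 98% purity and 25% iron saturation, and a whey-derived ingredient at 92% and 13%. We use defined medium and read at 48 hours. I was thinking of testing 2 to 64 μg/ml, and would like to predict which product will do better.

Most people would first multiply purity by the fraction of empty sites, obtaining 0.74 and 0.80, and predict a tie. That calculation ignores fragments, some of which are much more antifungal than the whole protein.

Start with SDS-PAGE at 2 and 100 μg per lane, and confirm by MALDI-TOF. Look for extra material near 15, 20–30 and 50–60 kDa. If only the whey ingredient is fragment-rich, provisionally expect its MIC to be 8- to 16-fold lower. That figure rests on few products, so check it as follows.

Split each product three ways. Leave one portion alone. Dialyse another against pH 3 citrate and then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse. Remeasure protein, measure iron by ICP-MS, and test all six together, extending your range to 1,024 μg/ml.

Differences within a product estimate the iron effect, while the two depleted portions reveal the source effect. Do not count on depletion to rescue an intact product, and treat a single twofold difference as inconclusive.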